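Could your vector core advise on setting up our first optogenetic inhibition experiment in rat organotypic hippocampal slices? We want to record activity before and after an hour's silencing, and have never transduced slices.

I'm not a vector core, but I'd start with a ready-made AAV1 or AAV9 carrying soma-targeted GtACR2 (stGtACR2) and a red marker, under CaMKII for mainly excitatory neurons. Order a matching fluorophore-only control, and check that neither is Cre-dependent.

Culture P5 to P7 slices on membrane inserts. At three to five days in vitro, place 1 µl of virus at 10¹² to 10¹³ genomes/ml on each slice, comparing neat with a tenfold dilution. Use the lower dose if it silences well, since opsins with added trafficking signals need less expression, and check that activity before illumination matches the control. Record two to three weeks later, when the chloride gradient has matured. If coverage is patchy, pressure-inject the pyramidal layer. No added retinal is normally needed.

The hour is the difficult part, because sustained chloride conductance can shift the gradient, weakening inhibition and altering activity afterwards. Pilot the full hour with cell-attached or extracellular recording, using the lowest 470 nm intensity that stops spiking, probably 0.1 to 1 mW/mm². Then record 15 minutes of stable baseline and at least 30 minutes of recovery, with identically illuminated controls. Monitor temperature and illuminate in ACSF, since blue light makes culture medium phototoxic.

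If silencing fades, try a potassium-selective channel such as WiChR. If blocking transmitter release would answer your question, eOPN3 needs only occasional flashes, although recovery takes minutes. An hour of TTX is a useful comparison for whole-slice silencing, but washes out slowly.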